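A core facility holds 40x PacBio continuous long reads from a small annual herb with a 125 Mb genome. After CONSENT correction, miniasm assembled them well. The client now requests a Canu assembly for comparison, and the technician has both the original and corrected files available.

**1. Which file belongs in Canu?**

The original does, with Canu's correction enabled. Swapping in CONSENT can make NGA50 up to about thirty times smaller and forfeit a third of the sequence.

**2. Is the corrected file at least best for miniasm?**

It may not be, because correction sometimes fragments those assemblies. The technician should also assemble the originals, polish, and compare.

**3. Could a small simulation settle these choices?**

No, it could hide the harm and reverse the ranking. Evidence remains limited, so the client's own assemblies need checking for size, contiguity and accuracy.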